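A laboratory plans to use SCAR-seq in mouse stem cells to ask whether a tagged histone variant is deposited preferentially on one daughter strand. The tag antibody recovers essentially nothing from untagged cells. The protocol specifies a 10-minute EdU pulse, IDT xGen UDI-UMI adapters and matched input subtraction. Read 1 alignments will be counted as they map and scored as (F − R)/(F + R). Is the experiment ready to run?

Antibody specificity is the obvious concern, but the blank from untagged cells answers it. Less obvious is that an unknown direction is being measured on an axis whose own direction has been assumed. If an assay records the opposite member of a complementary pair, every difference between the two keeps its magnitude and changes its sign. With no prior expectation, either result is believable.

For this variant, reading the complement would move nascent forward fragments into R. Deposition on the lagging strand would be scored as leading, and the search for the responsible factor would begin in the wrong place.

The plan needs amending, because xGen UDI-UMI adapters are reported to give this complementary readout in SCAR-seq. Generic adapter geometry does not predict it, and the report offers neither a mechanism nor a direct test. Use (R − F)/(R + F), correcting at this step alone. Add an H4K20me2 sample from MCM2-2A cells, with the same adapters and analysis, to supply a known leading-strand bias. It should lie below zero left of initiation zones and above zero to the right. If it does the opposite, invert the scores for both control and variant.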